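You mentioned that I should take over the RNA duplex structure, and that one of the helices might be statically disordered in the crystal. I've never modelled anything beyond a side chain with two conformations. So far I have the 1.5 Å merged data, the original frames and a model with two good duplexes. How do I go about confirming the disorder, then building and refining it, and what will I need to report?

First rule out a symmetry error. Check the frames for streaks or weak extra spots, reprocess in P1, and run Xtriage and Zanuda. If lower symmetry gives one clean helix, use that. Static disorder typically leaves stacked base density with doubled or smeared phosphates.

Refine the two good duplexes, then fit a copy into the difference density, trying both directions and shifted registers. Treat each placement like a side-chain alternate, with its own altloc and one group occupancy, together totalling at most 1. If a crystallographic twofold generates the second, build only one at 0.5. Use base-pair and stacking restraints with isotropic B factors, and add waters last.

Report the space-group tests, occupancies, restraints, B factors, an omit map, and Rfree with and without the helix.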